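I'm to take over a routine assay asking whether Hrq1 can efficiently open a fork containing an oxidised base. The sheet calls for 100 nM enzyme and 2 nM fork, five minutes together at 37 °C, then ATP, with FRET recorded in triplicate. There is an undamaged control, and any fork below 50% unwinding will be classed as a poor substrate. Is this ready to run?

I would be turning the endpoint of one assembly routine into a statement of ability. But how far an enzyme gets can depend on which ingredient it meets first, and a fixed cutoff makes no allowance for that.

Our sheet introduces DNA first. On an ordinary fork, Hrq1 can stop around 30% that way, yet reach around 70% after preincubation with ATP. No one has pinned down why. Those values straddle our cutoff, so I could reject a perfectly usable substrate. Nor can I assume that damaged and control forks shift equally.

Before classifying anything, I'll run both forks in both orders. The added arm gets five minutes of enzyme with ATP and magnesium, then DNA to start. Both arms will finish at 2 mM ATP and 10 mM magnesium. I'll compare damaged with undamaged within each order, and call the lesion generally inhibitory only if the deficit appears in both.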